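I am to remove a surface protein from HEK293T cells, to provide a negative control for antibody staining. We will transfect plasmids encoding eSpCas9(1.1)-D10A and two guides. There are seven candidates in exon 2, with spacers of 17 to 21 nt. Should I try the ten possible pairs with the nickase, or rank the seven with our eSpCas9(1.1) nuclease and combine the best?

The second route saves wells, but it judges candidates on a longer chain of events than I need. Anything that stalls at the surplus step will read as inactive. Young brain organoids pose that problem: they contain an enzyme that activates thyroid hormone, yet the medium can show no product, possibly because the cells keep or destroy it.

My surplus step would be RuvC cutting. The nuclease needs that as well as HNH, whereas D10A needs HNH alone, so I could throw away half of my best pair. That explanation is unproven, and help from a strong partner may matter too. Either way, poor nuclease guides, long and short spacers included, can make good nickase partners.

I'll transfect all ten pairs with the nickase in three independent replicates, with non-targeting and single-guide controls at equal total DNA. Each score will be day-10 knockout minus background, divided by the day-3 transfected fraction. Then I'll repeat the leaders and sequence across both nicks.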